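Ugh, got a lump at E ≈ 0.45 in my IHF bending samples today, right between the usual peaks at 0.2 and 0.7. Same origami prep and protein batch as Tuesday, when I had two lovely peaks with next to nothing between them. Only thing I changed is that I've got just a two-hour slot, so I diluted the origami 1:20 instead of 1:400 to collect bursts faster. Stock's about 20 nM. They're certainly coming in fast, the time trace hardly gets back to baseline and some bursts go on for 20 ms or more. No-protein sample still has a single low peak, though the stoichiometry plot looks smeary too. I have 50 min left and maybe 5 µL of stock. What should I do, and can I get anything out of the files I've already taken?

The lump is almost certainly bent and unbent origami crossing the focus together: you're at 1 nM, versus Tuesday's 50 pM.

1. Dilute your current samples another twentyfold (5 µL into 95 µL), sparing your stock. Keep IHF and magnesium at their working concentrations in the diluent.
2. Equilibrate for five minutes, then check that the trace returns to baseline between bursts. If it doesn't, dilute twofold more.
3. Record your two key conditions for 15 minutes each, then the no-protein control for five.

Afterwards, try reanalysing the crowded files with a higher threshold, rejecting long bursts. They may show qualitative trends, but don't take bound fractions from them. Your control kept one peak because two overlapping low-FRET molecules still look low.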